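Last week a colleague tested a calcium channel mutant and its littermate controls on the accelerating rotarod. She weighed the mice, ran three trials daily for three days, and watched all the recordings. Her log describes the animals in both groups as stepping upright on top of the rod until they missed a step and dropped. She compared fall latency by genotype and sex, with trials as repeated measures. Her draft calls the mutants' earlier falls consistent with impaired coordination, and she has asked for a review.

The thing to establish before accepting this reading is what the mice were doing just before they fell. When animals wrap themselves around the rod and revolve with it, part of their latency reflects the ability or motivation to hang on. Genotypes can separate mainly during that period, and one then needs the time of first rotation and a rotation count alongside the fall time to locate the deficit.

Her log settles the matter. Both groups stayed upright and stepping until they dropped, so the end of walking and the fall were the same event. Rescoring the recordings would hand her the same latencies again, with nothing left over to attribute to clinging.

The endpoint is therefore appropriate, and her model properly recognizes that each mouse contributes several trials. She should report the genotype difference with its confidence interval, give the body weights as usual, and mention in the methods how the animals came off the rod. Her wording fits the measurement, and I recommend keeping both the analysis and the conclusion.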